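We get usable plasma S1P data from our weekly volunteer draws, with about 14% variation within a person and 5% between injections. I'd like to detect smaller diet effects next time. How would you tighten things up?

I'd put the effort into repeat draws and a crossover design, because your assay is already good enough. If the 14% includes the 5% analytical variation, about 13% comes from biology and sample handling. Even perfect injections would therefore gain you only one percentage point.

Have each volunteer follow both diets in random order, typically for three to four weeks each with a two to four week washout. Take three draws, a few days apart, at the end of each period. If those fluctuations are independent, averaging cuts 14% to about 8%. For 80% power at a two-sided 5% significance level, detecting a 10% change then takes roughly 13 completers, compared with 33 using single draws. A 5% change needs about 45. Allow extra for dropouts and differing responses. If carryover rules out a crossover, use parallel groups with repeated baselines as a covariate, and expect to need more people.

Next, tighten collection, since red cells and platelets both release S1P. Draw at the same morning hour after a 10 to 12 hour fast, with a standard evening meal and no alcohol or hard exercise for 24 hours. Seat people for 15 minutes, keep the tourniquet brief and discard the first tube. Chill EDTA blood and spin within a fixed 15 to 30 minutes at 2,000 g for 15 minutes at 4 °C. Respin the plasma at 2,500 g for 15 minutes and store single-use aliquots at −80 °C.

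Run all of each person's samples in one batch, in random order, with S1P-d7 added before extraction and a pooled QC every ten injections. Analyse log concentrations with a mixed model, and record haematocrit, illness and HDL or ApoM to help interpret changes.

Before starting, process two tubes separately from each of ten volunteers and extract each twice. Disagreement between extracts points to preparation, and extra disagreement between tubes points to handling. If both are near 5%, spend your budget on more draws.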